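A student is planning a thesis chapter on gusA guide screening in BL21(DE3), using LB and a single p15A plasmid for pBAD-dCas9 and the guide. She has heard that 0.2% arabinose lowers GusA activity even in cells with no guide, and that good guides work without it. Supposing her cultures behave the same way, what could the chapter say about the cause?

She should first separate the effect, which she can state plainly, from its mechanism, which her assay does not identify.

Question 1. Which comparison supports the plain statement?

Answer. She needs glucuronide-induced no-guide cultures with and without arabinose. Lower activity with arabinose shows a loss that requires no guide and would confound guide scores.

Question 2. May she write that catabolite repression causes the loss?

Answer. She may offer catabolite repression of the gus operon as one possible explanation. Burden from abundant dCas9 is another, though it fits less well, because abundant dCas9 made from a glucuronide-induced promoter leaves no-guide activity high.

Question 3. How should she explain uninduced knockdown and justify her method?

Answer. She can say that it probably reflects dCas9 leaking from pBAD, even though blots show robust protein only after induction. Her method rests on activity: omitting arabinose avoids the suppression under either explanation, and the best guides still lower GusA about 100-fold. She should screen without arabinose and give those two reasons in the chapter.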